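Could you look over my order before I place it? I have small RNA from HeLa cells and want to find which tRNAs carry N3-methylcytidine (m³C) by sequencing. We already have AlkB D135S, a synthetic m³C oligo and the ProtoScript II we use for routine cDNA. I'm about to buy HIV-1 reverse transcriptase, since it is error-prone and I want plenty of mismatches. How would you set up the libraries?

Start with your ProtoScript II. Although it derives from M-MuLV, it copies through m³C and frequently inserts the wrong base. Expect fewer stops than with HIV-1 RT and similar or slightly stronger mutation. Errors on ordinary bases need not predict behavior at m³C.

Spike in your oligo and ligate the 3′ adapter. Treat two-thirds with AlkB for two hours at 25 °C, splitting the rest into untreated replicates. Reverse transcribe in the supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. Ligate the second adapter to the cDNA to keep truncated products.

Initially, call cytidines with at least 20 reads and 20% non-C calls, provided AlkB at least halves that rate. Look for C-to-T changes at position 32 of serine and threonine tRNAs, and confirm new sites independently.

The enzyme ranking rests on one sequence context, and better HIV buffers might alter it. To check, compare mutated read-through spike-in reads as a fraction of all reads reaching the site, including stops.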